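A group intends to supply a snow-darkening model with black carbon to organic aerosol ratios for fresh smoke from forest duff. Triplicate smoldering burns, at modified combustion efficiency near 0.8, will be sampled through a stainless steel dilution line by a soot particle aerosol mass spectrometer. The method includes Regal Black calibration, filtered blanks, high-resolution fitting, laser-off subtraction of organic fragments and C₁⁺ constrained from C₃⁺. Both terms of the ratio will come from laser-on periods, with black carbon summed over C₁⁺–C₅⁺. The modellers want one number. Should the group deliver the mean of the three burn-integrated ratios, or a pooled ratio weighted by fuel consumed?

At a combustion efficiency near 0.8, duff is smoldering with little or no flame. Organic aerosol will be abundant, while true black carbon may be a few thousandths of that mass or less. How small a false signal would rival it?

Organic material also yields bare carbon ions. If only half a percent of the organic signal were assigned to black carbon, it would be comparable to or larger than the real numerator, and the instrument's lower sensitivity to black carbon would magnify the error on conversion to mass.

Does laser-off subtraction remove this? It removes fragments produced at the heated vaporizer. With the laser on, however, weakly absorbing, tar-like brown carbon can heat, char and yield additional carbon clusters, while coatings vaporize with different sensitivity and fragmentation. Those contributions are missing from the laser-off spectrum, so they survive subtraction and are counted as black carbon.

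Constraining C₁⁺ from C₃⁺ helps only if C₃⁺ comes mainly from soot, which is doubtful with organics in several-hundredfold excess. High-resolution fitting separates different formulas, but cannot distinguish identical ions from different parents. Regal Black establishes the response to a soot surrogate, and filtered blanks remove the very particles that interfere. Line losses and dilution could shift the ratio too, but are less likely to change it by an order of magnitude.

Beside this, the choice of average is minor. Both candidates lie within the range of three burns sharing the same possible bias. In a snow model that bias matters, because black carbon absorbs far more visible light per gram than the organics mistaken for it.

Which of the five ions can be trusted, then? Argument cannot say whether any excess is spread across them or concentrated in one. That knowledge is empirical: in smoldering smoke, C₅⁺ and larger clusters can supply most of the apparent black carbon, with C₅⁺ the largest contributor, while a sum stopping at C₄⁺ can give ratios that agree with thermal-optical analysis. The evidence is thin, and laser charring remains a possible cause rather than a proven one. Calculating the ratio with and without C₅⁺ will show how much it matters here, and filter samples offer a comparison that does not involve heating particles with a laser.

As for averaging, the model needs total black carbon emitted over total organic aerosol emitted, which favours pooling.

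The group should deliver the pooled ratio, weighting each burn's emission factors by fuel consumed, but sum only C₁⁺–C₄⁺ and base the Regal Black calibration on those same four ions. Before handing it over, it should check the result against thermal-optical elemental and organic carbon from the same burns, converting organic carbon to organic mass.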